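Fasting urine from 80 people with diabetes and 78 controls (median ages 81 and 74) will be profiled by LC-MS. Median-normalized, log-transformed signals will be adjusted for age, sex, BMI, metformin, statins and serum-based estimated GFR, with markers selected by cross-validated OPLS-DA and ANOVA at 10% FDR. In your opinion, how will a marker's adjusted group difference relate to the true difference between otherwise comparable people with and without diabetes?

For a clearly detected marker, the adjusted difference should be a reasonable estimate of the true difference in relative urinary abundance, with the same direction and a similar size. As in any discovery screen, markers that only just pass selection will tend to look somewhat larger than they are.

The model covers the main competing explanations, including the seven-year age gap, body size, two common drugs and kidney function. With these group sizes, the standard error is roughly 0.16 within-group standard deviations before adjustment. It will be larger where covariates track diabetes closely, especially metformin, whose effect is separated from that of the disease by the patients who do not take it.

Could it matter whether GFR is estimated from creatinine or cystatin C? The two can disagree appreciably in an older person, particularly one with little muscle. To move a group difference much, however, the disagreement would have to differ systematically between groups after allowing for age, sex and BMI, and the metabolite would have to depend strongly on filtration. Both estimates track the same underlying function, and those covariates absorb part of their disagreement. Urinary levels also often depend less on filtration than blood levels do, because excretion at steady state largely reflects production, while median normalization removes shifts common to the whole profile.

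As a rough illustration, a remaining group discrepancy of 5% in GFR would shift a signal directly proportional to GFR by about 0.07 log2 units. For a metabolite with an SD near 1 log2 unit, that is less than half a standard error and small beside a 1.5-fold difference, which is 0.58 units.

Switching estimates might move a few borderline features across the FDR threshold, but either one, applied consistently, should give much the same differences for the convincing markers.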